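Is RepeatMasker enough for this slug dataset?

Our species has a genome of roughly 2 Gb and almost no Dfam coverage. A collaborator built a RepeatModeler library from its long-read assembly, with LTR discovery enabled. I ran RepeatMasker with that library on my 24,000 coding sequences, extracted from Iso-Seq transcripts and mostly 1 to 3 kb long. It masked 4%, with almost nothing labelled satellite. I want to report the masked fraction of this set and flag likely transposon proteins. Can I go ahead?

Yes, you can use the output you have.

A near-empty satellite row deserves suspicion when the input is a large long-read genome assembly. Such assemblies can retain tandem arrays over 100 kb long, which library discovery and RepeatMasker's short-unit search may both overlook. They call for a separate tandem search. Your input, however, consists of coding sequences a few kilobases long. Those chromosomal arrays are not in the file, so there is no reason to expect much in that row.

Divide the masked bases by the total length of your sequences, and label the result as applying to this coding set. Then take the interspersed hits from the `.out` file, merge overlaps within each sequence, and calculate the fraction covered. Leave simple and low-complexity hits out of that calculation, since ordinary proteins often contain repetitive stretches.

Flag the heavily covered sequences and look for domains such as reverse transcriptase or transposase. Review them before discarding anything, because a de novo library can also pick up multicopy host gene families.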